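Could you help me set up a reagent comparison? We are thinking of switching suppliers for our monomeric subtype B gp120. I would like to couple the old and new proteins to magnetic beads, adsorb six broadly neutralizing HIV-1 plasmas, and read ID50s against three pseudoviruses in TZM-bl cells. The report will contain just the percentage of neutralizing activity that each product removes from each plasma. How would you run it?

Run an ordinary side-by-side adsorption with a shared control. Couple equal amounts of the two proteins, verify similar loading, and prepare blank beads in the same way. Treat equal aliquots of each plasma with each bead type for the same number of rounds, enough for ELISA binding to the adsorbing protein to reach background. Titrate the supernatants together, with replicates. For every plasma and virus, the percentage removed is 100 × (1 − gp120-bead ID50 / blank-bead ID50).

You would need more if a low percentage were going to be read as the absence of a specificity. Certain broad plasmas rely on N332 despite being poorly depleted by gp120, and because that finding is uneven across labs, people mapping epitopes should check their own samples with glycan knockouts. Your report assigns no epitopes. It asks how much each product removes, which is exactly what adsorption measures, and a small percentage is as valid an answer as a large one.

Set your acceptable difference beforehand, and switch suppliers if the products agree within it.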